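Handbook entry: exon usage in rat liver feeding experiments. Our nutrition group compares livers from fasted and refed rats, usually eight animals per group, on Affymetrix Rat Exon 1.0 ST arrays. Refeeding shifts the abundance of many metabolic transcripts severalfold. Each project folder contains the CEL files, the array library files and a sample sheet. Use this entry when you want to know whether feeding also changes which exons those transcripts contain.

Summarize both exons and genes with RMA, and verify that your splicing index is unrelated to gene fold change.

1. Run `apt-probeset-summarize -a rma` twice, with core probesets (`-s`) and core meta-probesets (`-m`). Avoid combining PLIER exons with IterPLIER genes. IterPLIER reports the larger response, so genes induced by refeeding would seem to lose exons, and repressed genes would seem to gain them.
2. Include `-a dabg` and antigenomic probes in the exon run. Score an exon as present when half or more of a group's rats give p < 0.05.
3. Keep uniquely hybridizing exons present in either group, from genes with at least half their exons present in each. Background signal cannot report splicing.
4. Subtract gene from exon signal for each rat, and test between groups. The values are already log2, and the group difference is the index.
5. Plot the index against gene change. Expect almost no correlation, since a downward slope suggests that expression has leaked through.
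6. Confirm hits by RT-PCR, because removing this bias does not guarantee individual calls.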